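To discover a ubiquitin ligase's substrates, one can attach it to an enzyme that labels whatever it binds. For the membrane ligase AMFR, a fusion missing only one small domain is almost inactive, whereas fusions missing most of the protein label well. Better access in the compact forms is a possible explanation.

Results from mild and severe alterations therefore cannot safely be predicted from each other, as the following case also illustrates.

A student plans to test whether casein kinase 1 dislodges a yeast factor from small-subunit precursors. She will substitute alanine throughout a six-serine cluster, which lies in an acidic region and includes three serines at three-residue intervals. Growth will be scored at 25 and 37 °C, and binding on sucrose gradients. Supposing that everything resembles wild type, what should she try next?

She would have sampled only the severe end of a series, where later changes may have lifted a block imposed by earlier ones. Her mutant is the counterpart of the working AMFR fragment, which gives no hint that a more intact protein fails. The likeness is one of pattern only, but turning to other sites now could mean discarding the right ones.

She should mutate fewer serines. A subset mutant can be trapped on the particle even when the full mutant is normal, probably because additional alanines weaken binding and make phosphorylation unnecessary. The three evenly spaced serines fit the kinase's preference, so she should change those together, in overlapping pairs, and with one neighbour. If defects are slight, she can add a mild mutation in a neighbouring subunit that helps displace the factor. Since the work has yet to begin, she should build the partial mutants now and test them alongside the full one.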